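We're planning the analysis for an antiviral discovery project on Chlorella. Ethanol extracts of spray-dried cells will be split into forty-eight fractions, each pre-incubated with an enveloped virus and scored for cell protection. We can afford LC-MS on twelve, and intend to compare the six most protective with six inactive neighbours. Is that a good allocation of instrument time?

The comparison can only be as useful as the rule that puts fractions in the active group. If a well-known, powerful component of the starting material collects in a few fractions, those get selected, and everything travelling with it appears linked to activity.

Chlorella is rich in chlorophyll, which can break down to pheophorbide A. Your six could thus be pigment fractions, giving a candidate list full of bystanders while other actives go unexamined.

With leaf extracts, trace pheophorbide A can account for the full protection against an enveloped virus, even after incubation in darkness. The evidence across labs is uneven, and carrying it over to algae is an inference, so test it before booking the instrument. Measure the pigment in every fraction by HPLC at 650 nm against a standard, and obtain three independent dose-response curves for the pure compound in your assay. Subtract the protection predicted from each fraction's pigment content from the protection observed, using non-toxic doses and diluting whenever the prediction approaches 100%. Spend your twelve slots on strongly protective fractions with a significant surplus, together with their inactive neighbours.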